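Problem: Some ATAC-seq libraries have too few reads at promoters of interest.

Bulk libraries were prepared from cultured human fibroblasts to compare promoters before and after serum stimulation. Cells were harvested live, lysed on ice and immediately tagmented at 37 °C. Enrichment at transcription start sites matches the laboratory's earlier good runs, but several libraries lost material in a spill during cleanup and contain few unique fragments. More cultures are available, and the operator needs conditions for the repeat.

Repeat the preparation at 37 °C. A change to 55 °C is worth making when promoter libraries come from formaldehyde-fixed nuclei, whose transcription start site (TSS) enrichment improves with heat. These cells were harvested live and tagmented immediately, so that reason does not apply. In native nuclei, the higher temperature lowers enrichment. The spill accounts for the missing fragments.

1. Harvest new cultures, including matched controls. Prepare permeabilised nuclei on ice and count them.
2. Bring 20,000 nuclei into 6.6 µL PBS supplemented with 0.04% BSA. Scale all volumes if the input changes.
3. Pipette in 10 µL of 2× Nextera or Omni buffer. Either is suitable, but avoid substituting potassium-containing THS buffer, which alters the profiles.
4. Complete the 20 µL reaction with 2 µL water, 0.2 µL 10% Tween-20, 0.2 µL 1% digitonin and 1 µL loaded Tn5.
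5. Hold every tube at 37 °C for 30 minutes. Mixing temperatures within a study would shift apparent motif accessibility between samples.
6. Stop the reaction and purify the DNA with the usual cleanup. Native material needs no overnight crosslink reversal.
7. Amplify with indexed primers, clean up the libraries and sequence a small amount.
8. Confirm that TSS enrichment is still normal. It is the peak of aggregate coverage around TSSs divided by the coverage at a distance of 2 kb.
9. Measure the mitochondrial fraction and the fraction of nuclear reads in peaks. Use an independent or pooled peak set, because peaks called on each sample depend on its depth.
10. Set the minimum depth to required nuclear reads / (1 − mitochondrial fraction). If a quarter of reads are mitochondrial, a target of 30 million nuclear reads calls for at least 40 million in total.
11. Verify coverage at the promoters of interest, and continue with the planned comparison.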